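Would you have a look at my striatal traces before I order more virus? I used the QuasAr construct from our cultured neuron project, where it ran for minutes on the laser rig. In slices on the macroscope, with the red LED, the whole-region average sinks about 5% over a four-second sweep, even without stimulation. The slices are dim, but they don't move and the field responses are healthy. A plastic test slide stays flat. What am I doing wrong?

Hold off on the virus. You may be doing nothing wrong, because stability in laser-lit single cells doesn't predict the drift of an LED-lit tissue average. QuasAr is very dim and usually needs hundreds of watts per square centimetre. Your laser rig provided intense light, efficient collection and little background, whereas the LED weakly illuminates a thick slice and your region includes everything that fluoresces. My best bet is that the sinking baseline is mostly tissue autofluorescence bleaching, though that needs confirming. The flat slide argues against LED drift.

I'd check these in order:

1. Image an uninjected slice, or striatum well outside the injection, with identical settings. Subtract the camera offset and compare raw counts. Similar brightness and a similar fall would confirm that background dominates.
2. Give an expressing slice a few minutes of darkness and repeat. A decline that recovers and is absent from the control suggests reversible sensor photochemistry. In that case, turn the LED on earlier and keep the sweep timing fixed.
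3. Look at the fluorescent tag, if your construct has one, and take a slice to the laser rig. Clear membrane labelling and responses there put the blame on the macroscope. If labelling is poor, check the promoter, injection placement and expression time, usually at least three weeks for AAV.

The slices you already have may still give usable responses despite the drift. Try pre-illuminating until the slope settles, restricting the region to the labelled area, and subtracting interleaved unstimulated sweeps. Check that the correction flattens a separate unstimulated sweep, and distrust slow features no larger than what is left. Run the same stimulation on an uninjected slice too, because activity-dependent light scattering can look convincingly like a slow voltage response.

If background still swamps the response, more of the same virus is unlikely to close the gap. For single cells, keep QuasAr and use the laser with a high numerical aperture objective. For regional signals on the macroscope, choose a brighter green sensor such as ArcLight or an ASAP variant, and pilot it in a couple of animals, measuring both drift and response size. A dye such as di-4-ANEPPS is quicker if you don't need cell specificity.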